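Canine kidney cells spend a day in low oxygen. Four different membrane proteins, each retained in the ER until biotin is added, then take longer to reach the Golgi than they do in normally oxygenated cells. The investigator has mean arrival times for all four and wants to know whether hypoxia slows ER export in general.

For cargo i, mean arrival time is Tᵢ = R + Eᵢ, where R covers biotin uptake and unhooking, and Eᵢ covers transport. Hypoxia therefore gives ΔTᵢ = ΔR + ΔEᵢ. Every additional cargo adds another unknown, so four delays could all come from ΔR.

To separate the terms, replace R by using a mutant FKBP aggregate cargo released with synthetic ligand. Then eliminate R by measuring how quickly endogenously tagged ERGIC-53 accumulates in new peripheral puncta, a proxy for export. Infer general slowing only when all three assays slow relative to their oxygenated controls.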